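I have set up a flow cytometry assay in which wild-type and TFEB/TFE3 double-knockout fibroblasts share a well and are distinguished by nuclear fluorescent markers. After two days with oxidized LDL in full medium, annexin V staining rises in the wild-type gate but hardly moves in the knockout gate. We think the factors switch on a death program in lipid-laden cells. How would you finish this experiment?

Cells respond to internalized cargo according to how much they hold, and sharing a well does not equalize that amount. These knockouts can take up less even in full medium, so their survival may reflect a smaller burden. Not every lab sees this, so establish whether yours do.

Start with a concentration and time series of oxidized LDL carrying a pH-insensitive tracer. Include early samples, before degradation complicates the signal. After washing, estimate load in each gate as treated fluorescence minus vehicle fluorescence, allowing for differences in cell size. Confirm lysosomal delivery by imaging. Run a brief dextran pulse too, but do not substitute it or scavenger receptor staining for the cargo measurement.

Next, select concentrations that give the genotypes equal loads over the same duration. This may mean comparing gates from different wells. Check vehicle toxicity and retain the same-well comparison.

Remeasure load and fit annexin response = genotype + load + genotype × load where loads overlap. Distinct curves support a role beyond entry, while a common curve favors delivery. Without overlap, your hypothesis remains open.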